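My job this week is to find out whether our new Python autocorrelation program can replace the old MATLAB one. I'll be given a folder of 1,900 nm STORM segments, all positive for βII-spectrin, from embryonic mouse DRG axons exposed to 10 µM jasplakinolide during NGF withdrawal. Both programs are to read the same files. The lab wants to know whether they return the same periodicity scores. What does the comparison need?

The drug name makes me pause. In these neurons, 10 µM jasplakinolide preserves spectrin periodicity during 12 hours of withdrawal but leaves some stretches of axon unstained. If I were judging how well it protects the lattice, a folder of spectrin-positive segments would flatter it. I would have to select axons by tubulin and measure the fraction of their length covered by spectrin too.

But I'm asking whether two programs agree on identical input. A gap elsewhere on an axon enters neither calculation and cannot change the difference between their answers. Coverage is unnecessary, and the folder is fine as it stands.

So I'll do an ordinary comparison.

1. I'll fix the list of files and the assignment of segments to axons, then confirm that both programs load the same number of localizations from each file.

2. I'll set both to 10 nm bins with the same bin edges, and match their normalization settings. Otherwise I could mistake a difference in settings for a fault in the code.

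3. I'll autocorrelate every 1,900 nm segment in each program and overlay the paired curves. Two different curves can give the same final score, so this is worth seeing directly.

4. I'll have each program average its curves per axon and subtract the trough near 95 nm from the peak near 190 nm, using the same rule to locate those points.

5. I'll plot the paired scores against the line of equality, and their differences against their means. Correlation alone could conceal a constant offset.

6. Where they disagree, I'll follow that segment through binning, autocorrelation and averaging until I find the stage at which the outputs part.

My report will be about agreement between the programs on these segments. I need no new staining or imaging, so I'll start on the files as soon as they arrive.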